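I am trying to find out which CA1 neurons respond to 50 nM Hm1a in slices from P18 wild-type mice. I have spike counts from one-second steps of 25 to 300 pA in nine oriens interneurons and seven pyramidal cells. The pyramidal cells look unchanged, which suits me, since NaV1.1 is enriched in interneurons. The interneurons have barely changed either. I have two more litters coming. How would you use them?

I would switch to synaptic stimulation in both populations, because step counts can stay flat in cells that respond. Place an electrode on the Schaffer collaterals, omit blockers, and keep each neuron around −60 mV. Find the intensity giving roughly five spikes from ten shocks, delivered one per second. Deliver identical shocks in Hm1a and take the difference in spike probability.

Your interneurons should gain something like 0.3 on average. Expect the pyramidal cells to gain too, even with their inhibitory input working, so do not count on them as a negative control.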